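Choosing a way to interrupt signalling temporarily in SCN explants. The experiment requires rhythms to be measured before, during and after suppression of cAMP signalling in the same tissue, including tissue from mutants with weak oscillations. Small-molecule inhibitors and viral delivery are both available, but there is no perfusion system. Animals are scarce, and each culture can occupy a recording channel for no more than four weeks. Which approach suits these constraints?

I'd use a small-molecule adenylyl cyclase inhibitor and remove it by transferring the membrane insert to fresh medium. That needs no perfusion, fits into four weeks, and lets each explant act as its own control. It also reaches the whole slice, whereas patchy viral expression would make a partial effect in a weak mutant hard to interpret.

My first choice is MDL-12,330A at about 2.5 µM, which suppresses SCN rhythms reversibly. It has off-target effects and can be toxic or slow to reverse at higher doses, so test 1 to 5 µM on wild types first and take the lowest dose that suppresses and recovers. Confirm the main result with an unrelated inhibitor, such as SQ22536, which typically needs 100 µM or more.

Budget for two washouts. After days in MDL-12,330A, Bmal1-null slices often stay arrhythmic until a second medium change, even when wild types recover at once. Whether other mutants do this is unknown, so check recovery in your first mutant slices before committing the rest.

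Let the slices settle for a week in the incubator, then record seven days of baseline, five days of drug, about five days after the first washout and seven to ten days after the second. That takes 24 to 27 days of channel time. For each washout, rinse the insert three times for ten minutes in warm medium and move it to a new dish. Extra rinses on the first day may not replace the later change. Keep luciferin at 100 µM and DMSO constant, ideally at 0.1% or less.

A medium change alone can boost a weak rhythm and mimic recovery, so start every stage, including baseline, with the same washes, and run vehicle-only slices of each genotype. Saved, drug-free conditioned medium can reduce the disturbance, but use fresh medium for the washouts, since the mutants may need that stimulus to restart. Decide your rhythmicity criterion beforehand, and follow mean brightness as well as amplitude, since a dim rhythm can look like an absent one.

Viral delivery is better if you need to target particular cells. In that case, use AAV-delivered hM4Di, allow one to two weeks for expression before occupying a channel, and include ligand-treated controls lacking the receptor. It still requires washout, and Gi also affects firing, so it is less specific to cAMP. Avoid constitutively expressed inhibitors, which would leave you no recovery phase.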